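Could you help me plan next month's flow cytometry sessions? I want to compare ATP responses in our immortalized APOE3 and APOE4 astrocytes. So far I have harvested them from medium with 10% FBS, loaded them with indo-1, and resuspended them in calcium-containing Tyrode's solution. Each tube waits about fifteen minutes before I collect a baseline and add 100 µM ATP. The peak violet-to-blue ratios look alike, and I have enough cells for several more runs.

The natural first move is to shorten the wait and collect more events. Neither is likely to help, because just 2-5 minutes in serum-free buffer can bring APOE3 peaks up to the APOE4 level. With serum present, expect APOE3 peaks to be less than half as large as APOE4 peaks.

1. Change the buffer first. Wash and resuspend the loaded cells in Krebs-HEPES containing 10% FBS at pH 7.4, and rest them for 20-30 minutes.
2. Acquire at 37°C in that buffer, and prepare the ATP in it too. Stay with one serum lot.
3. From each suspension, move two aliquots into serum-free buffer for five minutes. Run one immediately, and run the other after five minutes back in FBS.
4. Measure peak ratio minus baseline on at least three passages, and fit genotype, medium and their interaction.
5. Look for a reversible increase confined to APOE3, then repeat with different serum. If everything still matches, check for indo-1 saturation.

Keep those controls, since the effect is known from a single pair of lines and needs confirming in your suspended cells.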